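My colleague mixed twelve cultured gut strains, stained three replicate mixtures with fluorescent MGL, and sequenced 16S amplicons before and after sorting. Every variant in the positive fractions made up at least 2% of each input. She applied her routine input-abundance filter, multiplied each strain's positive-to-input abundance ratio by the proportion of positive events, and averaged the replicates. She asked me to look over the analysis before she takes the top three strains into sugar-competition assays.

Her analysis is sound. An input filter can lose binders when sorting reveals organisms that were undetected beforehand, and those then need their own unscored list for culture. Here, every sorted variant was well measured in every input, so the filter removed no candidate and each score has a reliable denominator. She should proceed with her top three, include the usual staining controls, and confirm that binding falls with 100 mM GalNAc and with 10 mM EGTA.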